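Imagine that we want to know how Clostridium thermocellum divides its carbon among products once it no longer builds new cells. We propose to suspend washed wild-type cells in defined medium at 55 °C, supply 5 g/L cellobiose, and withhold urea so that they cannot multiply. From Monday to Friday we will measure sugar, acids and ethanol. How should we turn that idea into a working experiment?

Monday to Friday is the part that should worry you. Deprived of nitrogen under these conditions, the cells ferment for about a day, then slow and stop with something like half the cellobiose remaining. Most of your week would describe starvation. Perhaps glycolytic enzymes lose the ammonium that activates them, but that is untested, and the cells could instead be losing enzymes or dying.

For a run this long, restrict sulfur. Growth ends and fermentation carries on. That behavior is the basis for my advice, rather than any matched trial against nitrogen omission.

First, make the medium with its usual urea, no sodium sulfate, and a tenth of the cysteine, which means 0.01 g/L. Keep out sulfide and other bulk sulfur sources. Cysteine is also your reductant, so remove oxygen thoroughly.

Second, wash growing cells anaerobically so that they bring no dissolved sulfur sources along. Inoculate at an OD600 of about 0.6 to 0.7. Set up a control in complete medium and another without sugar.

Third, wait. The cells will double roughly once, and your clock starts when the OD goes flat.

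Fourth, measure glucose in every sample, along with cellobiose, ethanol, acetate and lactate. Some of the cellobiose that disappears comes back out as glucose and has not been fermented. Each cellobiose holds two glucose units, so take the moles of cellobiose consumed and subtract half the moles of glucose released. Use that amount for every rate and yield.

Fifth, work out a separate rate for each sampling interval. These cells slow down too, quickly at 55 °C and more gently at 45 to 50 °C, and a weekly average would hide the decline.

Finally, remember that our question was where the carbon goes. Under this treatment, lactate joins acetate and ethanol as a main product. Report all three, interval by interval, as the products of sulfur-limited cells.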